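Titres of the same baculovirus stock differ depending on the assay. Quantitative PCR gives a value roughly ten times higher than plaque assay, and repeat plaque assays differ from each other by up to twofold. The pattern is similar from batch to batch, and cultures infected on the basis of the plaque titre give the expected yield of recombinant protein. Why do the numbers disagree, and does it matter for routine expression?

Nothing is wrong, and it does not matter for routine expression. Quantitative PCR counts genomes, including those in defective particles and free DNA, whereas a plaque assay counts only virus that infects and spreads under the assay conditions. A tenfold gap is ordinary, as is twofold variation between plaque assays, which reflects cell condition, dilution and counting error.

Keep setting infections by plaque titre, since it gives the yield you expect. If you prefer the speed of qPCR, your consistent ratio lets you divide by ten for fresh stocks. Use a plaque assay for stocks stored for many months, because genomes persist as infectivity falls.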